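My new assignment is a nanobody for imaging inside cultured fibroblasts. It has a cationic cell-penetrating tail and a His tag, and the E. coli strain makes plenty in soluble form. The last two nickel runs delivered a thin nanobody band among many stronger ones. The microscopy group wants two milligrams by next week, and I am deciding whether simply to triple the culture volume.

More culture could just send more nanobody down the drain. Cationic tails often go with poor nickel capture, perhaps through tag masking. Instead, I'll bring the whole lysate to 0.2% sarkosyl and rock it at room temperature for 15–18 hours before spinning and loading. My elution buffer gets 0.2% too, and dialysis follows. This can raise recovery and purity substantially without denaturation. Support comes from just a handful of proteins, so I'll blot the flow-through beside an untreated sample's and confirm that the dialyzed nanobody still recognizes its antigen.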